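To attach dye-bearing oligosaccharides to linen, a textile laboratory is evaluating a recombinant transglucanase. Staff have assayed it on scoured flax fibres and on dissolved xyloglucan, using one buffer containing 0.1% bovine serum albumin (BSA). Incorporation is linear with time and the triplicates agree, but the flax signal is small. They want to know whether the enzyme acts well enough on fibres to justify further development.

**1. Do these data justify dropping the enzyme?**

They do not. At 0.1% BSA, activity on insoluble cellulose can be strongly suppressed, probably because enzyme sticks to fibres and reaches few chains. Dissolved xyloglucan escapes this effect, so the comparison is skewed. Stuck enzyme can still give linear, reproducible rates. About 3% BSA can raise activity on fibres considerably while hardly changing it in solution.

**2. What should the laboratory measure first?**

It should assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, always applying about 20 µl of mix per 20 mg of flax. If a series is impossible, 3% is the starting choice. A gain on flax alone indicates a surface effect, whereas gains on both suggest stabilisation.

Next, it should leave enzyme on flax overnight at each concentration, in humid conditions without acceptor, elute in buffer for about six hours, and assay the eluate on xyloglucan. Recovery is eluted activity divided by the activity of identically handled enzyme that never met flax. Recovery that climbs with BSA supports adsorption.

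The donors should then be compared at the lowest concentration giving near-maximal flax activity, with that concentration stated. A ratio still moving with BSA cannot show preference.

**3. What else affects the verdict?**

Untreated cellulose may give only a tenth of the activity available after treatment with 6 M NaOH, so both forms need titrating and reporting. Hemicellulose coatings can cut activity by half or more, even when they are poor substrates. Temperature should be matched because the donors' optima may differ. Any proposed activator should be tested on top of high BSA, since added protein may merely block sticking.

This guidance rests on one enzyme, so the laboratory must establish its own dose and gain. Even the final ratio establishes neither intrinsic specificity nor behaviour in cell walls.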